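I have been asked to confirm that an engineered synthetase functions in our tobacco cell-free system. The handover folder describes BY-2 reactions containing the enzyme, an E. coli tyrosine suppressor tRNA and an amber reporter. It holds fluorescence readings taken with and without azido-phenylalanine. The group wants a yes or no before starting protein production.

Would these readings look different if the enzyme were dead? Perhaps they would not. The lysate can apparently put this analogue on the tRNA itself, and that signal would also vanish without analogue. Support for this is limited, so I should check our extract directly.

I need parallel reactions differing only in whether synthetase is present, both containing tRNA and analogue. I will subtract the enzyme-free signal from the complete signal and answer yes only if the increase holds across repeats. Otherwise, my answer is that activity remains unproven.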